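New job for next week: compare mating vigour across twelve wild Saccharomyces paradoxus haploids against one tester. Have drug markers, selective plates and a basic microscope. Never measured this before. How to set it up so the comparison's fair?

I'd use a short quantitative filter mating with the tester in excess, and score the fraction of each wild strain that becomes diploid. Keeping it short stops growth differences from masquerading as vigour.

1. Confirm that all twelve are stable haploids, with HO disabled, of the opposite mating type to the tester. Give them the same marker at the same locus, say G418 resistance, and the tester another, such as nourseothricin resistance.

2. Grow everything to mid log phase in YPD at 25 °C. Sonicate briefly and count with a haemocytometer, because wild strains differ in size and clumping, which makes OD misleading.

3. Mix 1 million wild cells with 10 million tester cells, collect on a 0.45 µm filter, and lay it cells up on YPD for about four hours at 25 °C.

4. Vortex the cells off into water, disperse clumps, and plate tenfold dilutions on G418 alone and on both drugs. Count plates with 30 to 300 colonies after two or three days.

5. Divide the double-drug count by the G418 count, correcting for dilution. G418 alone recovers both unmated wild cells and diploids, so this gives the fraction mated.

Run all twelve together on at least three days from independent cultures, in random order, and compare strains with day as a block. Plate each parent alone on both drugs to check selection, and plate a mix at time zero to reveal mating on the selective plate.

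Before the full run, pilot two or three strains at two, four and six hours, and choose a time when the best is still below its plateau. A quick look for zygotes will tell you it's working.

Without a filter unit, spot equal volumes of concentrated mix straight onto YPD. Microscope counts of zygotes are a useful alternative if clumping spoils the plating. Bear in mind that one tester measures compatibility too, so check the extremes against a second if you can.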